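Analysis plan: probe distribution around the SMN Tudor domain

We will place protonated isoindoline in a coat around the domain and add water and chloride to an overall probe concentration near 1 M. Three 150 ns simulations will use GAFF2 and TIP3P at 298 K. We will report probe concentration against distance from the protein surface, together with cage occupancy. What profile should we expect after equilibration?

We expect an uneven distribution, and will not assume a plateau at the nominal concentration. Despite its positive charge, this probe fails to mix evenly from a surrounding layer under such conditions. Stacking of the rings is the likely explanation, with slow dispersal of the coat as the alternative.

Before production, we will therefore simulate randomly placed probes and chloride at the same concentration, without protein, for about 20 ns. We will assess ring-centre radial distributions, cluster sizes and ring orientations.

If that solution remains mixed, we will retain the parameters and replace the coat with a dispersed start. If ordered or disordered clusters persist, we will try a chargeless ring-centre dummy that repels only other dummies (Lennard-Jones Rmin = 12 Å, Amber Rmin/2 = 6 Å, ε = 0.0001 kcal/mol). We expect the modified probe to spread evenly, and will attribute that to the dummy only through an otherwise identical control.

Mixing and cage access will be reassessed with the protein present. Occupancies will be reported from trajectories whose equilibrated bulk is even.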